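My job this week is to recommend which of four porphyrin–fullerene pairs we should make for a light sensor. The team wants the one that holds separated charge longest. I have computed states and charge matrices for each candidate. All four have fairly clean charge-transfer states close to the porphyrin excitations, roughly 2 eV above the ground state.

The ranking hinges on squared recombination couplings. Computed pairwise, some could be 30- to 100-fold high and others right, however clean the states look, because the large gap amplifies mixing errors. Separation couplings would stay within about threefold either way.

For each candidate, I'll diagonalize the charge-difference matrix spanning the ground and all low excited states, carry the Hamiltonian into that basis, and rediagonalize its neutral and charge-transfer blocks. The cross-block elements go into my rates. The effect isn't consistently reported, so I'll check whether adding states changes the order.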